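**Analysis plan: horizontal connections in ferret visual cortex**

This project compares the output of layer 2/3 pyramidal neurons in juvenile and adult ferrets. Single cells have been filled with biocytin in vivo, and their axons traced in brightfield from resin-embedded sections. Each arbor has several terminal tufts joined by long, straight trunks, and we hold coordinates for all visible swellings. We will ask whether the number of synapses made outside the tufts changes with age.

**Rationale.** We will not assume that a swelling equals a synapse. On comparable axons in adult cat V1, that holds within terminal clusters, but roughly half the swellings on connecting trunks house mitochondria and lack vesicles. If ferret trunks are similar, raw counts would nearly double our main outcome. If the proportion changes with age, they could also create or conceal an age effect.

**Counting.** Branched, bouton-rich tufts and sparsely beaded trunks will be scored separately. We will record swelling diameters and use one stated inclusion threshold, because admitting smaller swellings probably alters the synaptic fraction.

**Calibration.** The cat values come from sparse evidence in another species with another label, so measuring our own is the priority. At each age, we will choose swellings by light microscopy from both compartments of several cells, spanning the counted size range. Each will be examined from end to end in serial electron micrographs for vesicles and a postsynaptic density. The fraction p will be synaptic swellings divided by all swellings examined, including those without synapses. We will inspect agreement between cells before combining them. If boutons commonly make several synapses, we will substitute mean synapses per swelling.

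**Estimation.** For each compartment and age, synapse number will be S = N × p, where N is the swelling count. Trunks will be converted regardless of myelination. Any tally consisting solely of confirmed synaptic boutons will be exempt. Until calibration is complete, we will use the cat values of 1 for tufts and 0.55 for trunks, marked as provisional.

**Uncertainty.** Provisional trunk estimates will span p = 0.4 to 0.7, which may understate the uncertainty. Final estimates will carry our own intervals. Trunk results will be reported apart from whole-axon totals, which are insensitive to this factor when tufts dominate.

**Interpretation.** Fewer synapses will not be taken to mean weaker ones. In cat, trunk synapses resemble the rest in postsynaptic density area and in contacting mostly spiny neurons. Establishing their strength would require recordings.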